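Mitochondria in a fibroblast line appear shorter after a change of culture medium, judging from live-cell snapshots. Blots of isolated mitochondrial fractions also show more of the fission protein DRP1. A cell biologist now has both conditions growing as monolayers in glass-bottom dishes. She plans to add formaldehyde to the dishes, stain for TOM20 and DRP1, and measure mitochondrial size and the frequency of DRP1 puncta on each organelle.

Two labels can coincide because their structures were associated in life, because they overlap by chance, or because preparation brought them together. For fixation to clump separate particles, those particles must be free to collide. That happens with suspended synaptosomes, which formaldehyde joins into oversized objects and false pairs.

Here the mitochondria are inside adherent cells when the fixative arrives. The isolated fractions were used only for blotting. With no suspension to clump, conventional fixation is appropriate.

She should apply prewarmed 4% formaldehyde for 15 minutes, rinse in PBS, permeabilize with 0.1% Triton X-100 for 10 minutes, block and stain. Her live images provide a check that mitochondrial shape has survived. She can then segment TOM20 with the same rule in both conditions, measure lengths, and count DRP1 puncta per micrometer of mitochondrion.

Chance overlap remains, because DRP1 is also abundant in the cytosol. Randomly repositioning the puncta within each cell's cytoplasm estimates that contribution. The excess association is the observed count minus the mean randomized count, compared across independent cultures.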